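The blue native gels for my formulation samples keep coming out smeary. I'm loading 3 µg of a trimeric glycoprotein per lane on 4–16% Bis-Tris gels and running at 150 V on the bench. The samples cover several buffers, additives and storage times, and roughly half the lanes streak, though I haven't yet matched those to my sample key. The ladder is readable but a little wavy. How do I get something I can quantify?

My best bet is that salt or additives in some formulations are causing the streaks, with warming adding the waviness. Match the lanes to your sample key first. Streaks that follow buffer or additive suggest interference, while streaks that increase with storage time suggest real aggregation, which you want to measure.

For the next gel, dilute or spin-desalt the samples into the same native sample buffer, aiming for less than 50 mM NaCl. Detergents such as polysorbate won't reliably desalt out and can smear lanes by binding the dye, so add G-250 sample additive to those, at about a quarter of the detergent concentration. Run in the cold room with chilled, fresh buffers at 150 V for an hour, then 250 V to finish. Rinse the wells and fill empty ones with sample buffer.

Include a fresh and an aged sample from a streaky formulation, each with and without cleanup. If the fresh one sharpens and the aged one still streaks, the damage is probably real. Glycosylation will leave even a good trimer band somewhat broad.

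For densitometry, fix and Coomassie-stain the gel, and compare against 0.5, 1, 2 and 3 µg of fresh protein run alongside. If streaking persists, or you need to measure a few percent of aggregate, analytical SEC is the better tool.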